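In medetomidine-sedated male rats, identical high-frequency electrical stimulation of the fimbria/fornix, a hippocampal fiber pathway, produces two distinct patterns in the hippocampal fMRI (BOLD) signal. In some sessions the response to the first pulse train stays elevated long after stimulation, and in others it is brief. Prolonged sessions also have larger hippocampal responses to much later trains, even after baseline correction. Averaging everything can therefore make an uneven mix of patterns look like a treatment effect.

About half of sessions are prolonged at 250 µA, with ten 8-second trains a minute apart, each containing eight bursts of 20 pulses at 100 Hz. For other settings, plan group sizes from a pilot.

Stimulating the perforant pathway, a hippocampal input, gives the same split. There the prolonged response reflects afterdischarges, neuronal firing that outlasts stimulation, and they probably explain it here too. They might also alter later responses, or a more strongly driven preparation might produce both effects.

With fimbria/fornix stimulation, the septum and medial prefrontal cortex also show the prolonged response, while the averaged signal from the nucleus accumbens on the stimulated side does not. In voxel-by-voxel maps, however, prolonged sessions show weaker prefrontal activation and stronger activation in part of the accumbens.

Before averaging sessions, take each time course from the dorsal hippocampus on the stimulated side, normalize it to its initial baseline, and overlay them. Blind to treatment, classify each by whether the first response recovers before the second train. Do this for every scan, because animals can switch.

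A workable measure of late responses is 100 × (signal / baseline − 1), using the 12 seconds before each train as baseline and averaging trains five to ten within each session.

Run the overlay check in mice, in females, under other sedatives, and with other kinds of stimulation too, although the split isn't established in these conditions. Ordinary pooling remains right for resting scans and for measurements made before stimulation.

If all sessions show one pattern, pool them. If two appear, report their counts per group and compare late responses between classes in your controls, region by region. Where these are closely similar, pool the late trains. Where they differ, or you have too few sessions to tell, compare treatments within a class. This is workable, though not known to improve conclusions. Keeping one class can cost about half your sessions and can bias the comparison if treatment changes which pattern occurs, so report the pooled result alongside it.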